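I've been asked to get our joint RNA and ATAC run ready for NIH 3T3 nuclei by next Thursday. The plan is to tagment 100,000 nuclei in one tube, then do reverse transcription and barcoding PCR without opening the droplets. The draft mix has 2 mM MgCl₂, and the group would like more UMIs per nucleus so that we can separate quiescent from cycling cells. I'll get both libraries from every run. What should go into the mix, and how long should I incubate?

I'll use 4 mM MgCl₂ plus 1 µM unamplifiable decoy DNA and 0.5 µM blocker, with reverse transcription at 42°C for 90 minutes. The blocker must be complementary to the Tn5 adapter and blocked at its 3′ end. Both additives go into the master mix before I make droplets. Those are in-droplet concentrations, so I need to allow for dilution by the other aqueous inputs.

Simply doubling the magnesium is tempting, and it would deliver the UMIs. It would also pull down the ATAC fraction of reads in peaks (FRiP), which I'd never notice from the RNA. A longer incubation has the same catch. With the additives, FRiP comes back close to the 2 mM level and the extra RNA stays.

Reawakened Tn5 and loose adapters are probably responsible, although plain mispriming could be. I don't need to settle that to use the recipe.

The rescue is known for mouse fibroblasts, but on one platform, and our Tn5 load and primers may differ. I'll read FRiP next to UMIs for every change, and I'm ordering both additives today.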